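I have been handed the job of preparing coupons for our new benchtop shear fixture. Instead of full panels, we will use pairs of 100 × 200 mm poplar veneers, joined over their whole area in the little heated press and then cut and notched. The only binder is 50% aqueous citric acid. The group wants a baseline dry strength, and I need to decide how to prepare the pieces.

The strength of such a joint comes from the wood's own polymers, whose hydroxyl groups the acid esterifies, so the surfaces have to touch closely. My instinct is to prepare both halves identically, but two equally coated faces are liable to come apart. I will therefore treat one half of each pair and keep its partner bare.

The area is 0.02 m², and multiplying by 134 g/m² gives me 2.68 g of solution. I will spray that by weight, label the wet side and keep the partners well away. Everything then gets six hours at 60 °C before I close each pair, label inward and grain parallel.

I will borrow the five-ply cycle at 180 °C: 5 minutes at 1.5 MPa, 10 at 3.0, 2.5 at 1.5 and 2.5 at 0.5. It may need adjusting for such thin coupons.

I cannot say whether steam, poor contact or wood damage explains the trouble, and the evidence is only descriptive. Spare pairs with half and full doses on both sides will let me check placement against quantity.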